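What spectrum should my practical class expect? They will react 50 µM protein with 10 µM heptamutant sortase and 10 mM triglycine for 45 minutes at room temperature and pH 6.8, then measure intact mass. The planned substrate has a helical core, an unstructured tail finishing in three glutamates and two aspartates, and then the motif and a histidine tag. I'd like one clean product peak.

Your schedule treats reaction speed as a property of the motif alone. In practice, an enzyme's pace can also reflect the sequence just outside its target, even on an unfolded chain. Here that sequence is five acidic residues, an arrangement that sortase processes slowly, although why is not established. Expect a substrate peak alongside the product, and students who wrongly blame their pipetting.

An unstructured tail doesn't excuse you from a spacer after an acidic cluster, and without one even four hours may not suffice. A lone glycine gives over 90% conversion in four hours, which overruns your class. Insert ten residues of glycine and serine before the motif, and the reaction should be complete within 30 minutes. Rehearse it once, counting any acetonitrile adduct at +41 Da with its parent peak.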